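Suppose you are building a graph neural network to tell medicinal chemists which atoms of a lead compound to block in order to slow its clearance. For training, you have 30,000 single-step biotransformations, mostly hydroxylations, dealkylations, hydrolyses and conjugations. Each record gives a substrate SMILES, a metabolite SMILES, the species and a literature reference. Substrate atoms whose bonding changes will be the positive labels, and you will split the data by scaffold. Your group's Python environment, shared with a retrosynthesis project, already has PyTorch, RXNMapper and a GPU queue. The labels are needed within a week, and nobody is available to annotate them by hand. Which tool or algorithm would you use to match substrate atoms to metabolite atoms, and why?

Look at what one record contains. There is a single substrate and a metabolite that usually retains most of its skeleton. A hydroxylation adds an oxygen with no listed source, a conjugation adds a whole group from nowhere, and a dealkylation discards a fragment. Your task is to find the unchanged core and mark where it was edited.

RXNMapper is tempting because it is installed and fast. However, it learned from synthetic reactions in which product atoms generally come from the listed reactants. Your pairs often break that assumption. It may map many correctly, but it risks assigning incoming atoms to substrate atoms, producing false bond changes exactly where you take your labels. Adding cofactors would help, but would require classifying the reactions first.

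A maximum common substructure search fits these records more directly, because it leaves added and lost atoms unmatched. Could it be too slow? Drug-sized, closely related pairs are usually quick, and 30,000 can run in parallel with a timeout. Rearrangements can defeat it, but should be a small minority here. Cleavage is manageable because the recorded metabolite generally corresponds to one connected piece of the substrate. Oxidations that change bond order need permissive bond matching, followed by comparison of the original bonds.

Symmetry is the more persistent difficulty. If two positions are equivalent, any mapper chooses arbitrarily, and labelling just one teaches the network that its twin is safe. Species differences and the scaffold split matter for modelling, but do not affect atom matching.

I would use RDKit's maximum common substructure search, matching elements strictly and bond orders loosely, then label substrate atoms that gain, lose or change a bond. Take two precautions: extend labels to symmetry-equivalent atoms, and automatically discard records that time out or give conflicting, non-equivalent sites. I am fairly confident this will deliver cleaner labels within the week, though that expectation rests on the chemistry and has not been measured on your data.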